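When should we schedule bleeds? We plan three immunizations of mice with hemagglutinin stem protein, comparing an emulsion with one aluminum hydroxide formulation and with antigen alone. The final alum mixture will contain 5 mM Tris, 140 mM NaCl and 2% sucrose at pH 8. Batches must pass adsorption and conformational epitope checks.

Damage to the bound protein is the usual fear, and your epitope check addresses it. A benchmark passed on binding also gives me pause, since an early success can conceal a later shortfall. For this antigen, that happens in low-salt buffer, where well-loaded alum immunizes poorly and makes its rival look too good. Your final mixture, however, has 140 mM NaCl, and is the recipe of choice when there is just one alum arm.

Go straight ahead, with no time set aside for buffer trials. Bleed before priming and about two weeks after each injection, on the same days in all groups. Compare the adjuvants at each bleed, because the gap can change with boosting.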